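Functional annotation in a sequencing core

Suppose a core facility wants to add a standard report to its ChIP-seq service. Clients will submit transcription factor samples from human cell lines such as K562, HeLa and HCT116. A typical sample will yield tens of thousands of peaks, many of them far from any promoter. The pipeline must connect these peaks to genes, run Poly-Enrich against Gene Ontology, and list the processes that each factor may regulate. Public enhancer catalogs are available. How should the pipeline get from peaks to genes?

The most important setting is what happens to distal peaks that have no supported enhancer-gene link. Discarding them looks like good quality control. However, enhancer maps significantly outperform plain nearest-gene assignment only when these peaks are passed to the nearest gene. With that fallback, most maps do.

Build the pipeline in six steps.

1. Pool DNase and FANTOM5 enhancers across cell types. Pooled maps work about as well as cell-specific ones, so one map can serve all these clients.
2. Combine ChIA-PET, FANTOM5 and DNase-correlation links. This is one of several combinations that perform near the top.
3. Leave enhancer boundaries as supplied. With the fallback in use, extending enhancers to 1 kb harms results far more often than it improves them.
4. Give distal peaks, meaning those over 5 kb from a transcription start site, to their linked genes.
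5. Give every distal peak still unassigned to the gene with the closest start site.
6. Give promoter peaks to their nearest gene, unless the client is asking only about distal regulation, and run Poly-Enrich. Distal peaks by themselves do not outperform nearest-gene assignment of the whole peak set.

Recovery of a factor's known functions can be scored by F1, which balances precision and recall. Expect the best maps to gain about 0.2 over nearest-gene assignment for distal peaks, or about 0.05 when both approaches include promoters.

Step 5 completes coverage and raises sensitivity, probably because catalogs miss real links. The benefit might also come from merely retaining more peaks, so reports should not call those genes confirmed targets.

A client whose priority is avoiding false individual links is better served by plain nearest-gene assignment, since the best map gives up about a fifth of the specificity while roughly doubling sensitivity. For the enrichment report, make supported links, unpadded enhancers and the nearest-gene fallback the default.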